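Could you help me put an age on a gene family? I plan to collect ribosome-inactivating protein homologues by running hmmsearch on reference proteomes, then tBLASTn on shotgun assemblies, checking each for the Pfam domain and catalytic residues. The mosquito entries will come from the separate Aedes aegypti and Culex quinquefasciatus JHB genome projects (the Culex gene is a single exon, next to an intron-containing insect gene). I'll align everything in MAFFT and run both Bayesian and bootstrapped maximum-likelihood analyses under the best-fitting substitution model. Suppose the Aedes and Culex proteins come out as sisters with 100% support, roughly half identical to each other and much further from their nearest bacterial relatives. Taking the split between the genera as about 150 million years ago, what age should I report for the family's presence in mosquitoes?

I first wonder what else went into the sequencing tubes. Ground mosquitoes bring microbes, and reagents and cloning hosts can add bacterial DNA, which would pass both the domain and catalytic-residue checks. A single exon fits that worry. But these are separate projects, the Culex gene sits beside an insect gene, and a shared laboratory contaminant would give nearly identical sequences. Contamination would require two different, related microbial genes plus a misassembly, which seems unlikely.

Next I ask what the searches and tree building do besides finding relatives. They only compare sequenced organisms, so two independent transfers from an unsampled bacterial group could appear as sisters, and long branches can attract even with full support. Still, proteins that are half identical and much further from everything else have substantial evidence of shared ancestry. That divergence is plausible over 150 million years, and one acquisition is simpler than two from similar donors. Matching flanking genes in Aedes and Culex, or homologues that follow the species tree in other mosquitoes, would strengthen the case.

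I would report that the family has been present in the mosquito lineage for at least about 150 million years, inferred from its likely presence in the common ancestor of Aedes and Culex. That is a minimum age, conditional on a single acquisition and your calibration. It could have arrived earlier, and its distance from the sampled bacteria doesn't date that arrival.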